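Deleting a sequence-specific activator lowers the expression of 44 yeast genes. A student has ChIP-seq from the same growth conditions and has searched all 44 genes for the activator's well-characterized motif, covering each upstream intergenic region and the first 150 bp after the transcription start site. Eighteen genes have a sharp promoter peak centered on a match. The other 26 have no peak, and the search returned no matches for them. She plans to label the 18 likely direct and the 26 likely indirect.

**Question 1. When is it misleading to call a gene indirect because it lacks a peak?**

It is misleading when the gene depends on the factor and has a recognition site that ChIP could have overlooked. Occupied sites sometimes yield no peak, and for at least one yeast factor this happens especially close to the transcription start. A responsive gene with a motif there should remain a candidate direct target until it is tested another way.

**Question 2. Could that describe any of these 26 genes?**

Nothing suggests so, because none has the motif. The student searched regardless of peaks and continued past the start site, so she has already looked where such candidates would turn up. Every responsive promoter with a match also has a peak.

**Question 3. What should she report?**

She should report 18 likely direct and 26 likely indirect targets, as planned, and state her search window. Sequence and binding data agree for both groups, leaving no unexplained motif to mutate or assay. The word "likely" adequately covers the remaining uncertainty.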